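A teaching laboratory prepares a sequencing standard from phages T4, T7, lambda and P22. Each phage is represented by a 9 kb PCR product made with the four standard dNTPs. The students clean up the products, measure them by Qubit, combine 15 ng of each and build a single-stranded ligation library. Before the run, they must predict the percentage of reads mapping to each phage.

**1. The T4 material is a PCR product. Why does that matter?**

Copying with standard dNTPs puts ordinary cytosine into the new strands. The product has T4's sequence without the glucosylated hydroxymethylcytosine found in DNA from phage particles, so Qubit reads it as reliably as the other three products.

**2. When would Qubit masses give a misleading forecast?**

They would mislead if the pool contained native T4 DNA, which the dye appears to under-read about threefold. Too much would be added, and single-stranded ligation would recover enough to give roughly two to three and a half times the intended share. Severe loss of native T4 DNA is associated with multiple displacement amplification. These amplicons lack the modification, so no correction is warranted.

**3. What should the students predict?**

They should divide each mass by the total, giving 15/60, or 25% per phage. They can compare mapped reads directly with that figure, allowing for modest pipetting and base-composition effects. Tripling the T4 mass would introduce an error into a sound calculation.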